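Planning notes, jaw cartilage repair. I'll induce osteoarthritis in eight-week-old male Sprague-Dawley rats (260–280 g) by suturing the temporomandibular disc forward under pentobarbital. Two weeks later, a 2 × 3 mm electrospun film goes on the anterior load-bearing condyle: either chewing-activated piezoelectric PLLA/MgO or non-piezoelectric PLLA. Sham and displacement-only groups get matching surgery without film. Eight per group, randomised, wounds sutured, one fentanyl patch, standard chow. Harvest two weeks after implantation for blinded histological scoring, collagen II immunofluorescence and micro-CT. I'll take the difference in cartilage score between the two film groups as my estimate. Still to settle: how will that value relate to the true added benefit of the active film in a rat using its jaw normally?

Because the active film depends on loading, the main question is whether these rats will chew enough. Joint surgery and an implant could reduce bite force or shift chewing to the other side. Both film groups share that burden, so its direct effect on cartilage largely cancels, although weaker chewing would selectively reduce the active film's stimulation. To hide much of the benefit, unloading would have to be substantial for much of the fortnight. That seems unlikely with a thin, flexible film and standard pellets, which demand thousands of forceful chewing cycles daily. Rats also grind their incisors between meals. Soreness and fentanyl may reduce feeding for a few days, and body weight and pellet intake will show whether it lasts longer.

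The other consideration is that MgO can release magnesium and buffer local acidity, which may affect cartilage independently of charge. That could contribute meaningfully, but it is part of the active film's added benefit. It would only mislead you if you attributed the entire difference to piezoelectricity.

I would expect your difference in cartilage score to be a reasonable estimate of the true added benefit at two weeks, perhaps slightly low because of the early dip in chewing. There is no good reason to apply a correction or change the design. Keep the hard chow, confirm that intake recovers similarly in both film groups, and report the value as the benefit of PLLA/MgO over non-piezoelectric PLLA.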